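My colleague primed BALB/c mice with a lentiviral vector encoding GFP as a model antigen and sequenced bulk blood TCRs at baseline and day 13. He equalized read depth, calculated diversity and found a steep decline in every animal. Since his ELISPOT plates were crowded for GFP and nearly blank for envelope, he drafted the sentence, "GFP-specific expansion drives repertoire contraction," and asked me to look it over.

The sentence outruns the data. An insert-free vector can cause a comparable decline, around tenfold, and blank envelope wells say nothing about other ingredients of the preparation. He should repeat the sequencing with an empty-vector arm matched in production, dose, route and schedule, then test whether per-mouse log diversity ratios fall further with GFP. Clones above 1% and V/J biases deserve the same comparison, as they may differ when diversity does not. Meanwhile, he can write, "Diversity declined after immunization; GFP and vector contributions were not separated."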